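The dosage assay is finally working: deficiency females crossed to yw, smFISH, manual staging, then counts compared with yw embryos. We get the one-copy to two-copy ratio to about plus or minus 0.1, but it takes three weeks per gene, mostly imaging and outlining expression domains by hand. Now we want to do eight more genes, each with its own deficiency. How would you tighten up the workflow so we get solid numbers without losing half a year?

I'd reverse the cross first, then automate the outlining and imaging and share controls across genes. Use yw females and deficiency males, so mothers match your controls. A mother heterozygous for a multigene deficiency can shift even zygotic expression in her embryos, making partial compensation look complete. Not every deficiency will, so collect the reciprocal alongside, report both if they differ, and treat your finished gene as provisional until rechecked. Keep the smFISH chemistry, since plus or minus 0.1 already separates no compensation from full compensation.

Replace hand outlines with a script that segments nuclei on DAPI (Cellpose), detects spots (Big-FISH or RS-FISH) and assigns them to the nearest nucleus. Plot counts per nucleus against embryo position and integrate across the domain. Avoid defining domains by a fixed count threshold, which shrinks them in one-copy embryos. Validate on your finished gene, accepting the script if the ratio agrees within about 0.05. For irregular patterns, train ilastik on your old outlines and correct its masks.

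For imaging, scan slides at 10x or 20x, choose embryos by orientation and nuclear density, and queue high-resolution stacks overnight. Image only a strip spanning the domain, through the full depth of the signal. Keep a quick manual check of membrane invagination, because staging errors within cycle 14 can swamp the effect.

Pair genes in two colors, provided neither regulates the other or lies in its partner's deficiency. Four yw sets then serve eight genes, each hybridized alongside its pair's crosses. Call genotypes from one versus two transcription sites per nucleus, using a balancer with an early lacZ reporter for weak genes. Count the two-copy siblings too, since they can reveal maternal or balancer effects that a yw comparison alone would miss.

Start with about five embryos per genotype from each of three collections, and resample your existing data to check that this holds your precision. Add collections only for intermediate ratios. Single-embryo RT-ddPCR is faster for broadly expressed, purely zygotic genes, but loses the distinction between domain size and output per nucleus.

Order all probes and expand all stocks now, banking fixed embryos in methanol at minus 20°C while you write the script. Budget three weeks for setup, two per pair and four for reciprocals and repeats, or about three and a half months.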